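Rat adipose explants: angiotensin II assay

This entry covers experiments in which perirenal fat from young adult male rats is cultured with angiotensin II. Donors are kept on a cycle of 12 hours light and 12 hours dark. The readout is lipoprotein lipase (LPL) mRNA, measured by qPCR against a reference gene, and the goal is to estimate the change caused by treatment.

1. **Schedule euthanasia from six hours after lights-on, dissect immediately, and log the times.** Feeding alone does not ensure a response. Tissue harvested at lights-on or mid-dark can give false negatives, probably because it lacks sufficient phospholipase C β4 (PLCβ4) to transmit the signal. Mid-morning remains unverified.
2. **Never withdraw chow or water, even in holding cages.** An overnight fast can erase suppression despite correct timing.
3. Snap-freeze a portion, so PLCβ4 protein can be checked later.
4. Prepare paired wells from each donor without mixing depots, since the hormone increases inguinal LPL.
5. Apply vehicle or 1 µM hormone, a supraphysiological reference dose, for 12-24 hours. Standardize preincubation, because responsiveness may drift in culture.
6. Report 2^(−ΔΔCt) per donor, where ΔΔCt is treated minus vehicle for (LPL Ct − reference Ct). Pairing removes baseline differences.
7. When starting a project, compare ΔΔCt between lights-on and six-hour harvests, because the window is only lightly documented.
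8. Before accepting a negative, review timing, feeding and PLCβ4. Use 10-100 nM phorbol myristate acetate to test the pathway beyond PLCβ4.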